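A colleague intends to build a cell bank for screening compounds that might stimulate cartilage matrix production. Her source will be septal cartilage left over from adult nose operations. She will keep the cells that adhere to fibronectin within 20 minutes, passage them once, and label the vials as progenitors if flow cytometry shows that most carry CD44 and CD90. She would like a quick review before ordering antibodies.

Unsorted cells would earn that label too, because both markers climb in culture without any selection. She should also expect roughly half the digest to adhere, far too much for a rare subset. Those cells show no detectable gain in early growth, or in glycosaminoglycan content in alginate without chondrogenic supplements. Since labs disagree about the procedure's value, she should run her screening assay on adherent, nonadherent and unsorted cells from the same donors. I recommend banking unsorted cells unless the adherent ones prove better in that assay.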